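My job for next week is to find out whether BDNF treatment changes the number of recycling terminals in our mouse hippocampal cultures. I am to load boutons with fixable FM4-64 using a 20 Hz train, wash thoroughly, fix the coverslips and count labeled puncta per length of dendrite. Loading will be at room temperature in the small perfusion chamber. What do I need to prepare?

Most people would simply load, wash, fix and count. Is there any reason I shouldn't? Saline flow can fall short when FM4-64 loss is timed during 20 Hz stimulation, since released dye may clear too slowly. Labs disagree on that, so for a rate I would check FM4-64 against FM2-10, with and without the scavenger Captisol. But my cells are fixed straight after washing. There is no destaining step for slow clearance to distort. I'll use the standard protocol and count puncta with identical settings in both groups.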